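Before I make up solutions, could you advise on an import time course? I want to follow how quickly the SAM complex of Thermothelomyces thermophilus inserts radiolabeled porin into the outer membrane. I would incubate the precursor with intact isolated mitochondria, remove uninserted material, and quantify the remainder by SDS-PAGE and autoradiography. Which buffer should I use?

Most people would reach for a standard isotonic import buffer, and that is the right choice. T. thermophilus SAM forms artificial dimers when extracted with the detergents LMNG or GDN and purified in GDN, where early addition of 200 mM arginine favors single complexes. Your SAM does its work in intact mitochondria and meets detergent only when you denature the finished reactions, so that problem cannot affect your rates. Make up your usual buffer without arginine and run the time course as planned.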